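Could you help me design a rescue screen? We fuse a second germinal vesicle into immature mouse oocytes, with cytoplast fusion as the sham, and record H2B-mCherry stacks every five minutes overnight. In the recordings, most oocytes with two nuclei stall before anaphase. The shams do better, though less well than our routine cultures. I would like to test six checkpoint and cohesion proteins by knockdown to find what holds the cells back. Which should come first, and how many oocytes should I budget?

An oocyte in a movie is responding both to your manipulation and to being filmed, and the first can make it less tolerant of the second. Your shams account for imaging stress only if they are equally sensitive to it. Their weak maturation already hints at stress, so the screen could end up finding proteins that enforce an arrest provoked by the microscope. Spend your first oocytes on finding out whether the block exists in the incubator.

1. Divide each batch of double-nucleus oocytes and shams between the microscope and the incubator. Give all four groups the same reporter injection, fusion procedure, medium and schedule.

2. Count polar bodies in every group at the same hour. Make chromosome spreads too, since a polar body can form without segregation.

3. Calculate the sham fraction dividing minus the double-nucleus fraction, once for filmed cells and once for unfilmed cells.

4. Subtract the unfilmed gap from the filmed gap to estimate how much depends on imaging. The standard error is approximately √[Σ p(1−p)/n], summed over the four groups, where p is the fraction dividing and n is the group size. Take two standard errors either side for a rough 95% interval, and check that batches agree.

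5. If a gap remains in the incubator, that is the defect to rescue. Base your sample size on it, since using a larger filmed gap would leave the screen underpowered.

6. If the incubator gap is near zero, with an interval that excludes anything worth pursuing, shelve the screen. Keep some oocytes on the stage without illumination to distinguish light from chamber conditions, correct whichever is responsible, and confirm that division returns.

Rank the six targets after that. For now, your data support only the statement that fewer double-nucleus oocytes enter anaphase during live imaging, possibly because they are more sensitive to it.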